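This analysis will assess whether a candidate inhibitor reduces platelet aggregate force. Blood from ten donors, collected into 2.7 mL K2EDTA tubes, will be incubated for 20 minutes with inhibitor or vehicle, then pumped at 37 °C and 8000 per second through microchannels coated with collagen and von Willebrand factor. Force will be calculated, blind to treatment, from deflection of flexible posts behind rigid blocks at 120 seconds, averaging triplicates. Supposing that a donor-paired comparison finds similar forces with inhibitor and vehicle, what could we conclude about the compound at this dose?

I need to ask first whether the vehicle sample can generate force at all. Pairing cancels donor differences, and it is tempting to assume that the anticoagulant cancels too, since both arms contain it. But K2EDTA, at roughly 4 to 5 mM in a filled tube, strips free calcium and magnesium to very low levels, and nothing here restores them. Integrin αIIbβ3 needs those ions to bind fibrinogen and von Willebrand factor, as does α2β1 to bind collagen. Platelets could still tether through GPIb at this shear, so I might see some accumulation, but they would lack the integrin links that stabilise an aggregate and transmit contraction to the post. I expect nearly complete loss of force in both arms, leaving nothing for an inhibitor to reduce.

Would citrate, the obvious replacement, have the same problem by disturbing calcium signalling? It leaves free calcium at roughly tens of micromolar, enough for αIIbβ3 binding, and platelets also release calcium from internal stores. It may shift absolute force, but it preserves a response against which inhibition can be measured.

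So I could conclude nothing about the compound at this dose. Similar forces would most likely be two readings near the assay's floor, which a potent inhibitor and an inert compound would both produce. I would repeat with fresh blood in citrate, or in hirudin or PPACK to retain physiological calcium, and confirm that vehicle samples build force and that blebbistatin or an αIIbβ3 blocker suppresses it before interpreting a null result.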